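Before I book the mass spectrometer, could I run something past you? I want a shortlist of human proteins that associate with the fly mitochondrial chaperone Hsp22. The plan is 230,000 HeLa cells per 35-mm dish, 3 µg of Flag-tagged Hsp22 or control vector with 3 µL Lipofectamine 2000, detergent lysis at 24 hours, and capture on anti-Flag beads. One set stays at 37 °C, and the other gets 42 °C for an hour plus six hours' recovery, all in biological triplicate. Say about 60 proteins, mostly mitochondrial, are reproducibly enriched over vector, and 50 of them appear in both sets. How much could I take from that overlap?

Anti-Flag beads bring down Hsp22, whatever stays attached through lysis and washing, and some background, which your vector control accounts for. Small heat shock proteins form oligomers that hold partly unfolded proteins, and mitochondria always contain some of those because newly imported proteins have to fold. So I'd expect plenty of partners at 37 °C. Your heated cells also get six hours to recover, which makes a largely shared list unsurprising.

I do wonder whether making a fly protein and importing it into mitochondria would stress the cells a little by itself, raising chaperones such as HSP60 and mitochondrial HSP70. It might, and empty vector wouldn't mimic that. But what would it do to your list? A modest rise in a few chaperones could increase their recovery or move a borderline hit over the threshold. It would hardly produce dozens of reproducibly enriched mitochondrial proteins with no association with the bait. Both sets also carry the same expression load, and a protein that binds Hsp22 in a mildly stressed cell still belongs on your shortlist. It would matter if you wanted to claim that these interactions occur in completely unstressed mitochondria, but you don't need that claim. Just label the sets "37 °C" and "heat shock plus recovery".

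So I'd take quite a lot from the overlap. Fifty of 60, or about 83%, associate with expressed Hsp22 under both conditions, directly or through complexes, and they don't need the heat treatment to do so. Those are your strongest candidates. I'd rank them by enrichment and consistency across replicates, with the mitochondrial ones first. Keep the other ten as a second tier, since passing a cutoff in only one set doesn't by itself show a difference between conditions.

For the shortlist you're after, the design is sound, and I'd book the instrument.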